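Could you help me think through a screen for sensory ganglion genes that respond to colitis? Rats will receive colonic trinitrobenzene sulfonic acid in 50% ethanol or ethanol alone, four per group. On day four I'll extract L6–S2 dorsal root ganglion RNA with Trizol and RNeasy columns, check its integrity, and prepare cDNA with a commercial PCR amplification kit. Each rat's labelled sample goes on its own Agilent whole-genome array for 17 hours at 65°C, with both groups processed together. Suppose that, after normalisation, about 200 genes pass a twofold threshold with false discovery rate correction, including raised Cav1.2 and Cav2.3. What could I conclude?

PCR amplification copies some transcripts more efficiently than others, and array probes differ in how well they bind. Both biases depend mainly on sequence, so a given gene is affected in much the same way in every sample. Because you compare each gene with itself across rats, these biases largely cancel.

Could an artefact still raise Cav1.2 and Cav2.3? It would have to favour those transcripts about twofold specifically in the colitic animals. With RNA integrity checked, one array per rat and both groups processed together, there is no good reason to expect that. Random amplification or hybridisation errors would mainly add scatter, making significance harder to reach.

You could conclude that, on day four, TNBS colitis alters about 200 transcripts in L6–S2 ganglia relative to ethanol alone, including increased Cav1.2 and Cav2.3 mRNA. A few entries on the list may be false positives, as the false discovery rate allows, but both channels are sound candidates to take forward to qPCR, protein measurements and functional work.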